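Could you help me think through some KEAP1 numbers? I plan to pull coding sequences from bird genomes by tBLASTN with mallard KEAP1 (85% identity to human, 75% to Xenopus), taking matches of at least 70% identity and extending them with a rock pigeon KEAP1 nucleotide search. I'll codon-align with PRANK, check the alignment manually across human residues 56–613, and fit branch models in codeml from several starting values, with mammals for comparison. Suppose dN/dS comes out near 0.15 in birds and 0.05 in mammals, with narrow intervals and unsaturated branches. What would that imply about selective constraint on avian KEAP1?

My first thought is whether the search could bring in other BTB-Kelch genes and inflate the avian ratio. Those relatives typically share only about 30–40% identity with KEAP1, whereas even the frog orthologue reaches 75%. A short conserved fragment might pass a 70% cutoff, but a paralogue would hardly survive extension and manual inspection across residues 56–613. I don't think that explains a threefold difference.

Next I wonder about the opposite problem, that badly degraded copies could be missed. Mallard and human still share 85%, so an ordinarily conserved bird copy should pass comfortably. Any omitted copies would probably make birds look more constrained than they are, so this limits the conclusion to the sequences recovered without explaining away the increase.

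I also ask what a pooled ratio could hide. Roughly, if a tenth of avian branch length evolved neutrally and the rest stayed at 0.05, I would get about 0.15. That wouldn't erase the difference, but I'd fit Neoaves separately from ducks and gamebirds before attributing it to all birds.

I would read the result as KEAP1 being under substantial purifying selection on average in the sampled birds, but less constrained than in mammals. Treating synonymous changes as neutral, roughly 85% of amino acid changes are removed in birds, against 95% in mammals. Relaxed constraint is the simplest explanation for the threefold higher ratio, although the branch averages can't exclude adaptation at a few sites, and they don't by themselves establish loss of function.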